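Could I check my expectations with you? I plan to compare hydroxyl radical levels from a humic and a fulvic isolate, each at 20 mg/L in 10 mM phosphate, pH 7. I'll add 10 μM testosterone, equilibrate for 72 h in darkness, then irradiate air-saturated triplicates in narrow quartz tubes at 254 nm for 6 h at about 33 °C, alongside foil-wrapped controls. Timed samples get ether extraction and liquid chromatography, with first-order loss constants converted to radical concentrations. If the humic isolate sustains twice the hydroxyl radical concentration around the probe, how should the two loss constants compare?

I'll follow the testosterone from the moment it goes in. During the dark equilibration, some associates with the isolate, but at 20 mg/L most should remain dissolved. Some might stick to the tube or escape ether extraction later, although a constant fractional loss cancels from the slope, and the foil controls would reveal drift in the dark.

Under the lamp, it has another way to disappear. Testosterone is a conjugated enone with a strong absorption band near 245 nm, and its molar absorptivity at 254 nm is still roughly 10,000 per molar per centimetre. It can rearrange or add water after absorbing light, and chromatography will count that as loss. Foil controls cannot reveal this.

Is that enough to matter? Hydroxyl radicals at roughly 10⁻¹⁶ to 10⁻¹⁴ M, reacting at a few billion per molar per second, would give half-lives of several hours to weeks. With an illustrative irradiance of 1 mW/cm², each testosterone molecule absorbs a photon roughly every 20 seconds. Even a quantum yield of 1% then gives a half-life of about 25 minutes. Direct photolysis is therefore likely to dominate.

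The isolates also compete for those photons. I would expect absorbances of roughly 0.3 to 0.8 per centimetre, usually higher for the humic material. Narrow tubes reduce this screening, but the humic isolate should still protect testosterone somewhat more.

So I would not expect a 2:1 ratio. The constants should be similar, with the humic one probably a little smaller, and converting them would greatly overstate radical concentrations. I would first irradiate testosterone in buffer alone, sampling within minutes, and check whether a radical scavenger such as tert-butanol changes loss in the isolate solutions. For the comparison itself, I would move to 365 nm, where testosterone barely absorbs, keeping an irradiated buffer control and correcting for screening.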